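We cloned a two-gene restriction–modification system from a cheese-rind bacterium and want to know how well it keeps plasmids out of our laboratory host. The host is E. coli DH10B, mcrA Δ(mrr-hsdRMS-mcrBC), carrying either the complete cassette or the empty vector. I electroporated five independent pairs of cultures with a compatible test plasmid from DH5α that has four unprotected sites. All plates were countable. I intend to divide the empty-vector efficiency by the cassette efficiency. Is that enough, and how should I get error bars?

A ratio of transformation efficiencies isolates one barrier when the other barriers are the same in both recipients. That can fail when the strain without the methyltransferase derepresses a nuclease that attacks methylated DNA. Your host lacks McrA, McrBC and Mrr, the methylation-dependent restriction systems of E. coli K-12, so there is no such nuclease to release. Go ahead with your ratio.

Convert each count to transformants per microgram, correcting for dilution and the fraction plated. Within each pair, divide the empty-vector efficiency by the cassette efficiency and take the base-ten logarithm. Average the five values, and calculate their standard error as the standard deviation divided by √5. The 95% limits are the mean plus or minus 2.78 standard errors. Back-transform the mean and both limits to get fold restriction and its error bars.

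A large ratio shows strong exclusion, while an interval tightly around one shows little. State the result for this plasmid and this construct in DH10B, because expression in the original bacterium may differ.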